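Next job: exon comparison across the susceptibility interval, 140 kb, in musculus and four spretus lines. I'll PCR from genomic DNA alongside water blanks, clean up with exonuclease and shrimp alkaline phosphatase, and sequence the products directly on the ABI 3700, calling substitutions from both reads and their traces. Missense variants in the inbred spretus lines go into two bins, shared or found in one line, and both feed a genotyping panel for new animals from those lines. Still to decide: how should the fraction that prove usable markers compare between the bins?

The thing to check is whether a variant seen in only one line has more chances to be false or lost on its way to your panel. It starts in genomic DNA, where inbreeding should have fixed it, whether shared or private. Residual heterozygosity could leave it absent from some new animals, but that should be uncommon and would usually show as mixed peaks.

During PCR, polymerase errors could create apparent private variants. However, you are sequencing the pooled products of thousands of starting templates, so even a first-cycle error contributes far too little to change a call. There is no cloning step to promote one faulty molecule into the whole signal. Cleanup removes primers and nucleotides without favouring an allele, and checking both traces removes most dye and base-calling artefacts.

At genotyping, nearby spretus differences could weaken primer binding and leave an allele unamplified. That affects both bins, and you will have the flanking sequence to design around it. The new animals come from the same lines, so a private allele should recur as reliably as a shared one.

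Expect a high and similar usable fraction in both bins. Shared variants will distinguish several spretus lines from musculus, while private variants will be informative for their own line.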